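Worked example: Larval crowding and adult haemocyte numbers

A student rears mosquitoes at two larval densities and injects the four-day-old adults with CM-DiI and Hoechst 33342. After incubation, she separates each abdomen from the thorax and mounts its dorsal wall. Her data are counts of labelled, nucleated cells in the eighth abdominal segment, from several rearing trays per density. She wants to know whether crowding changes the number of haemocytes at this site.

Consider first whether the preparation could conceal cells. Flight muscle damaged during dissection absorbs CM-DiI, and its fluorescence masks haemocytes in the thorax and first abdominal segment. Counts at those sites should be made through the dorsal cuticle of an uncut animal.

This student's site, however, is segment eight, at the far end of the abdomen. With no flight muscle nearby, whole and dissected specimens give similar counts, so her mounts are suitable. She should average the counts within each tray, compare the densities using trays as replicates, and report the difference with its confidence interval.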